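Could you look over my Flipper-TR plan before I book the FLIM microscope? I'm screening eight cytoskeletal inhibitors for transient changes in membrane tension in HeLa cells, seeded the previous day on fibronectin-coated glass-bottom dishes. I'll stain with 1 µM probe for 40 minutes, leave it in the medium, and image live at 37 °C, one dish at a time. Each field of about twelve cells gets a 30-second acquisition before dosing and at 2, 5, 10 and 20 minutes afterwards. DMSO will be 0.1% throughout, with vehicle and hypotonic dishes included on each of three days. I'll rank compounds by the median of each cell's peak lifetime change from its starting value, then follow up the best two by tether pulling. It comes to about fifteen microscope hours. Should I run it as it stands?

Let's start with the probe going into the dish. Serum can bind it, but leaving it in the medium maintains labelling, and lifetime is largely insensitive to modest changes in brightness. It then enters the plasma membrane, where it reports lipid packing as well as tension. That would matter if we were claiming tension from lifetime alone, but tether pulling will test the winners independently.

By the last image, the probe has had at least an hour at 37 °C, so some may have reached endosomes, where its lifetime is generally shorter. Vehicle dishes account for ordinary uptake, but cytoskeletal inhibitors can change both trafficking and cell shape. A whole-cell average could therefore move without any change at the surface. We can limit that risk in the analysis, at no cost in microscope time.

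Next we add the drug. DMSO stays constant, and vehicle dishes capture the disturbance of pipetting. The compounds also sit in the excitation beam, however, and some cytoskeletal inhibitors, notably blebbistatin, fluoresce. We haven't been told that yours do, but their photons would enter the same decay fit, and neither control would reveal it. Illumination could also damage the membrane, though five short acquisitions are a modest exposure that the vehicle dishes share.

Then we turn the images into a ranking. We could miss a response that ends within two minutes, but these intervals are reasonable for drugs that must enter cells and remodel the cytoskeleton. Choosing each cell's largest change inflates noise, yet vehicle cells get the same four chances and show us that floor, while individual peaks preserve responses that occur at different times. Twelve cells in one field aren't independent replicates, but three days are adequate for choosing two candidates, and the hypotonic dishes show whether we can detect a real change.

I'm fairly confident we can book the fifteen hours with the design unchanged. We should fit lifetimes from plasma membrane pixels only, redrawing the mask at each time point, and briefly image each compound on unstained cells at the same settings before trusting its rank.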